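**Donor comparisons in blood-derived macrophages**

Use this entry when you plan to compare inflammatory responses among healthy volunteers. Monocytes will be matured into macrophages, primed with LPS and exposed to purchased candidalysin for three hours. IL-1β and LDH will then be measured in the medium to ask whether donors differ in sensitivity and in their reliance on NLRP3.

1. Dissolve the powder in neat DMSO (302 µL per mg), because water leaves microparticles and lowers cytotoxicity about tenfold in THP-1 cells.
2. Titrate around 1 µM with 1% DMSO throughout, since the best dose for primary cells may differ.
3. Inspect your lot at 200× and test both solvents with MCC950, because outcomes differ among labs. In THP-1 cells, 10 µM from water needs NLRP3 to release IL-1β, but 1 µM from DMSO doesn't.
4. Score donors for NLRP3 reliance only with particle-free material, so that scores describe dissolved peptide.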